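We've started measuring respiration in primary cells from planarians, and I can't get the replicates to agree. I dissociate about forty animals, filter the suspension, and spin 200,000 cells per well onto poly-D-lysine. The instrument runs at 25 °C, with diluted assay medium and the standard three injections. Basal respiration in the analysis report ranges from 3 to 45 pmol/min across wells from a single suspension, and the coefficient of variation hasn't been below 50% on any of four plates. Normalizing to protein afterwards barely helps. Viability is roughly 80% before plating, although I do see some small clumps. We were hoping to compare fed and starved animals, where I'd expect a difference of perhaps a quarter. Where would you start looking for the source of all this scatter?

I'd start with uneven seeding from clumps and settling, compounded by a weak signal. First, though, compare raw baseline OCR with the report's basal values. If the raw rates agree much better, the scatter comes from subtracting noisy rotenone/antimycin readings, so check the injections and extend that final stage.

Otherwise, work through these in order:

1. Fix the seeding. Dissociate in cold calcium- and magnesium-free buffer with BSA, strain to 20 to 40 µm just before plating, and remix before every column. Protein normalization can miss this because mucus and dead cells count too.
2. Check attachment. Photograph wells before and after the run, since cells displaced from under the sensor still contribute protein. Spin at 200 to 300 g without the brake, and try Cell-Tak if they move.
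3. Raise the signal. Rates below about 20 pmol/min are noisy, so compare 200,000, 400,000 and 600,000 cells.
4. Check temperature. Edge patterns or drifting blanks suggest poor equilibration, and holding 25 °C usually needs a cool room.

Run that density series on both coatings, with six to eight wells each, aiming for a CV below 15 to 20%. Then compare fed and starved animals on the same plates across at least four to six independent preparations, normalizing to nuclei counts because starvation can change protein per cell.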